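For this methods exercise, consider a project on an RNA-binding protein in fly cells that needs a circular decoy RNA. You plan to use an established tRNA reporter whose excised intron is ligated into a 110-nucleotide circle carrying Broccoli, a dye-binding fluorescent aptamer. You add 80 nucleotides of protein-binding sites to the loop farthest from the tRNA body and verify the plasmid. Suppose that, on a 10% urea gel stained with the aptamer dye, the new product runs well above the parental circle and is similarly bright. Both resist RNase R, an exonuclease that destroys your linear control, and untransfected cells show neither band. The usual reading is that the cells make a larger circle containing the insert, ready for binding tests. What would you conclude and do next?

Your expected product is 190 nucleotides, about 1.7 times the parental length. Circles are known to run anomalously slowly in dense denaturing gels, increasingly so as they grow, so a large upward shift is reasonable. It gives no particular reason to invoke a 380-nucleotide dimer, especially since the intron's own ends are held together and should join much faster than ends from separate molecules.

Could the band be unspliced precursor or an unligated intron? Both would contain Broccoli, and structured linear RNAs can sometimes resist RNase R. However, your linear control disappears, the established circle behaves like the new product, and the insert lies far from the splice sites. A linear impostor would require processing to fail, the product to resist digestion, and that product to accumulate to about the level of a stable circle. That combination is much less likely than continued normal splicing.

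An endogenous stained RNA is excluded by the untransfected cells. Loss of the insert fits neither the verified plasmid nor the shift. Serious aptamer misfolding or instability should dim the band, whereas similar brightness, with one aptamer per molecule, suggests broadly similar numbers of molecules. Bound protein is also a poor explanation for the shift, since it should not survive extraction and urea.

Might there be too little to act as a decoy? For illustration, a nanogram of this RNA is about ten billion molecules, or ten thousand per cell if it came from a million cells. With several sites each, that could compete for a moderately abundant protein, though perhaps not a very abundant one. This is a risk for eventual sequestration, but it does not challenge the product's identity, and whether the sites are accessible is what your next experiment will ask.

I would conclude with good confidence that the cells make the larger circle containing your insert. Go ahead with the binding tests using this construct.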